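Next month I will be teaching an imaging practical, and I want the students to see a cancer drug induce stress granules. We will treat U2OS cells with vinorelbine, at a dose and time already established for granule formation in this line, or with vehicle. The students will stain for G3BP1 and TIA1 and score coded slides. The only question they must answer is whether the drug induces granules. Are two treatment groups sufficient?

Two groups are sufficient, because your drug is vinorelbine, a known inducer of canonical stress granules.

A drug-versus-vehicle comparison falls short when someone asks how interfering with splicing, transcription or export changes granule assembly. Prolonged pladienolide B blocks assembly in U2OS cells, and that only shows under a stress challenge. Madrasin makes puncta that carry both of your markers without being canonical granules. Your practical raises neither difficulty. The structures vinorelbine induces have already been characterized, and you are asking only about induction, so a second stressor would add nothing to the answer.

Match the solvent concentration between groups, and fix all the coverslips together. Give the class one scoring rule, such as a minimum number of cytoplasmic foci positive for both proteins. Have them choose fields using the nuclear stain, keep exposures constant and decode the slides only after counting. They should calculate the percentage of positive cells for each coverslip.

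Run the practical as planned, and let them report an increase over vehicle as stress granule induction.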